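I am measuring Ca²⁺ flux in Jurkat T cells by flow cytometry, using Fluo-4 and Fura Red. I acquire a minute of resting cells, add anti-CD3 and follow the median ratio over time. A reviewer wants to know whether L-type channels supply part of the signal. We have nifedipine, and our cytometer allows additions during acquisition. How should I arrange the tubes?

Most people would pretreat tubes in the rack and compare their anti-CD3 peaks. However, nifedipine can trigger a Ca²⁺ signal of its own in some non-excitable cells, and in the rack it would go unseen. Higher starting levels or spent stores could then resemble channel inhibition. The evidence is too patchy to predict your line's behaviour, so run these tubes in order.

1. Bring cells to 50 mM KCl using buffer in which potassium replaces sodium, then give anti-CD3. If only the antibody works, an L-type role is doubtful, and store-operated entry is the better lead.

2. If depolarisation admits Ca²⁺, acquire a fresh tube for two minutes, inject nifedipine to 1 µM and keep acquiring for ten, shielded from light. Subtract the pre-injection median ratio from each time bin.

3. Repeat with vehicle.

If nifedipine lifts the ratio beyond vehicle and noise, replace it with a blocker of another class, vetted likewise. Arithmetic cannot reverse disturbed signalling. Claim a contribution only when a blocker leaves resting cells undisturbed yet reduces both potassium and antibody responses.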